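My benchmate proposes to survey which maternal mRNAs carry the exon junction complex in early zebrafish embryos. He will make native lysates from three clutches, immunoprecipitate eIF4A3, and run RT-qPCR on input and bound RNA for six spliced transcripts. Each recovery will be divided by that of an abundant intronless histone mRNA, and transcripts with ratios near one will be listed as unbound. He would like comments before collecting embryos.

The unbound list is the vulnerable part. A ratio near one says only that a transcript is recovered as well as the histone message. In human cells, intronless RNAs, including the histone class, crosslink to eIF4A3 above control levels. That is reason to anticipate some signal in fish and look for it. If his reference were enriched fivefold, every target would appear about five times less enriched, and weak ones would vanish. The picture is uneven across labs, though, and an intronless RNA can look negative in a native immunoprecipitation (IP).

He should add an irrelevant-antibody IP for every clutch. One possible setup is 300 μL of lysate and 4 μg of antibody in each tube, with 30 μL reserved as input. He should also add one or two non-histone intronless candidates, and measure every amplicon in the input and both IPs.

Provided the primers are close to fully efficient, percent input for those volumes is 10 × 2^(Cq_input − Cq_IP). Enrichment is the eIF4A3 value divided by the control value, and he should show both. A control below the quantification limit should be replaced by that limit, making the enrichment a lower bound. Calculating the targets against the intronless candidates as well will show how much the choice matters.

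If the histone mRNA comes down equally with both antibodies across clutches, his original normalization can stand.

If it comes down more with anti-eIF4A3, he should deplete the protein, confirm its loss at this embryonic stage, and see whether recovery drops. A drop would support dependence on eIF4A3, while persistence would call the antibody's specificity into question, something the control IP cannot test. With an enriched histone reference, he should treat it as a comparison RNA and make his first attempt at the list using each target's own control recovery.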